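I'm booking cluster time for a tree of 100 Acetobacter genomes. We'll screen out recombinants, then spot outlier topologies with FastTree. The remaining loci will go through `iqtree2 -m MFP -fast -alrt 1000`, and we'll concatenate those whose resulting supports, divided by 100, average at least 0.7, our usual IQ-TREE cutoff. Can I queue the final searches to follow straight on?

With two programs and a fixed threshold in one workflow, I first trace whose numbers meet the threshold, since a limit suited to one scorer can be toothless with another. FastTree reports much higher supports than IQ-TREE, probably because of its fixed model, so nearly all loci can clear an IQ-TREE cutoff. That would call for a pause to recalibrate.

But it requires FastTree's supports to reach the filter, and yours never do. Both the scores and the cutoff come from IQ-TREE. Keep 0.7 and queue everything together, with one core per locus for scoring, followed by several independent IQ-TREE searches on the concatenation, with model selection.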